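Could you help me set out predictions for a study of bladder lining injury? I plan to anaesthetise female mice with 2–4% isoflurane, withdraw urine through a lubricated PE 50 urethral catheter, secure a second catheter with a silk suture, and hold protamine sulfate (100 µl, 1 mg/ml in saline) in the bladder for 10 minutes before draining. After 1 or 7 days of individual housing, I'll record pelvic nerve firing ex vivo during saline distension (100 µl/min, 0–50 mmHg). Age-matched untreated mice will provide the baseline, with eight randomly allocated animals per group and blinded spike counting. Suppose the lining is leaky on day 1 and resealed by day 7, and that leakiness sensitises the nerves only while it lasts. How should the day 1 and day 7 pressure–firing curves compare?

Your treated mice differ from the baseline animals in anaesthesia, catheterisation, filling and possibly housing, as well as protamine. None of these cancels against an untreated group, so the question is whether they could sensitise the nerves appreciably a day later.

Isoflurane clears well before then. A lubricated catheter can irritate the urethra, but you are measuring responses to bladder distension, and 100 µl for ten minutes is around a normal mouse bladder's capacity. Mimicking a leaky lining would probably take real wall trauma or sustained overdistension, which gentle instillation is unlikely to cause. A saline-instilled group would confirm this, but I would expect it to sit close to baseline. Brief individual housing is also unlikely to matter much, and is easily matched.

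On your assumptions, the day 1 curve should lie above the untreated curve, with more firing at a given pressure and probably a lower activation threshold. The day 7 curve should fall back to overlap the baseline, leaving day 1 higher than both. Record pressure against infused volume too, so that you can distinguish nerve sensitisation from altered compliance.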